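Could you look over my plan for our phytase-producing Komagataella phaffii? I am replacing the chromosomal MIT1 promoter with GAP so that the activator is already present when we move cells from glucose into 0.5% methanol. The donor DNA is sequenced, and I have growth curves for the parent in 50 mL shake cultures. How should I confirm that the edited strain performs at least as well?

Most people would test one clone shortly after induction, when premade Mit1 can flatter it. Native MIT1 then surges while GAP output can sag, so expect weaker AOX1 and DAS expression and slower growth.

Instead, build one-, two- and three-copy strains alongside a native-promoter control. Compare MIT1 and target transcripts hourly through four hours on methanol, then follow growth and supernatant formaldehyde for several days. Keep the lowest dosage matching control growth and clearance. Two may suffice, though evidence is limited. If expression must respond normally to methanol concentration, leave the native promoter in place.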